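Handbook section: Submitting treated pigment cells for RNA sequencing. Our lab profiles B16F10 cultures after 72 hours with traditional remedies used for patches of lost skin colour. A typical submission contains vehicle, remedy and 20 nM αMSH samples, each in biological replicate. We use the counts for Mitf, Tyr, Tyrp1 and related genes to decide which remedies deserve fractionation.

1. Include remedy plus a low αMSH dose, and that dose alone. Without keratinocytes to provide signals, a remedy that only boosts them can leave pigment genes flat, even when the positive control succeeds.
2. Choose the dose beforehand by titration, taking the highest that changes neither transcripts, tyrosinase activity nor melanin (try 0.2 nM). Strong stimulation could conceal boosting.
3. Contrast the combination with low αMSH alone and fit a remedy-by-αMSH interaction, which tests hormone dependence.
4. Check hits for melanin with low αMSH present, because evidence for this design remains narrow.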